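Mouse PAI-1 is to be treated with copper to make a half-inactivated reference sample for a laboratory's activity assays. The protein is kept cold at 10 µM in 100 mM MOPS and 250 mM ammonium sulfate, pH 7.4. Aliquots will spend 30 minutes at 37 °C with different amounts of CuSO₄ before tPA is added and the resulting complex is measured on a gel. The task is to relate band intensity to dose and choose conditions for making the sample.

Band intensity is proportional to the PAI-1 still active. Without copper, this decays approximately as A₀exp(−k₀t), and with copper as A₀exp(−kt). Dividing the background-subtracted bands gives

f = exp[−(k − k₀)t].

Setting f = 0.5 at 30 minutes requires k − k₀ = ln 2/30, or about 0.023 per minute.

It is tempting to stay in storage buffer and suppose that the division cancels its effect. However, ammonium sulfate also reduces k − k₀, the extra rate caused by copper. For PAI-1, reaching the required rate takes roughly 150 µM copper at 100 mM salt, but over 1000 µM at 250 mM. No normalisation removes that dependence.

The salt must therefore be high during cold storage and low during treatment. Just before incubating, mix two volumes of stock with three of 17 mM MOPS containing pH-corrected copper, giving 4 µM protein and 100 mM salt. Test zero and 5–1000 µM, and interpolate f = 0.5 against log dose.

These approximate midpoints may not transfer to your mouse preparation, so titrate in both buffers before making the reference sample.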